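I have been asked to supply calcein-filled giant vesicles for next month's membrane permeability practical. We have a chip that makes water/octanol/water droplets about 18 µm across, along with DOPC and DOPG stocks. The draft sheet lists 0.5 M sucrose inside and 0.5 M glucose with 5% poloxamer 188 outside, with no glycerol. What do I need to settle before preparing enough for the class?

Good droplets won't guarantee vesicles. Without glycerol, 5% poloxamer can burst them as the octanol separates. Some labs lose nearly everything while others routinely succeed, for unknown reasons, so I'll first count membrane-labeled vesicles that retain calcein in a small batch.

If they burst, I'll try 0.1% w/v poloxamer outside. If oil caps then persist in these salt-free solutions, I can try confined flow slowed to about 1 mm/s, more lipid or DOPG, or one minute at 2,000 × g. Those fixes come from one setup, so I'll recheck retention after each.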